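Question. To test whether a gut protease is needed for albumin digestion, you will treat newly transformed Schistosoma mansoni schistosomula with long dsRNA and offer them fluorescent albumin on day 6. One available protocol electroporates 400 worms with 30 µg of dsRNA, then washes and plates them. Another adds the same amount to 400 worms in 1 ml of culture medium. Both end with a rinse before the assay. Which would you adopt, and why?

Model answer. The choice is between a forceful exposure that ends quickly and a passive one that continues. Force is easily assumed to deliver more. However, where forceful methods have customarily left the reagent in place, their successes include whatever passive uptake contributed, and say little about force alone.

The first protocol relies on the pulse alone, whereas the second allows six days of uptake. If the pulse leaves most of the protease in place, albumin digestion will look normal, and an important enzyme may be declared dispensable.

Which route dominates has to be learned by measurement. In newly transformed schistosomula it can be the soak, probably because the gut begins ingesting dsRNA almost immediately. Gut transcripts drop by only 0–15% after pulsing and washing, and tegument transcripts by about 50%. Both drop by around 75% or more with soaking alone.

I would adopt the second protocol, using Basch Medium 169 with 5% serum and leaving the 30 µg/ml dsRNA present until the day-6 rinse. Since the evidence across laboratories is mixed, I would first compare both protocols on this gene, each against irrelevant dsRNA, with qPCR primers outside the dsRNA region. I would also confirm that the protease's own activity had fallen before interpreting the albumin signal.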